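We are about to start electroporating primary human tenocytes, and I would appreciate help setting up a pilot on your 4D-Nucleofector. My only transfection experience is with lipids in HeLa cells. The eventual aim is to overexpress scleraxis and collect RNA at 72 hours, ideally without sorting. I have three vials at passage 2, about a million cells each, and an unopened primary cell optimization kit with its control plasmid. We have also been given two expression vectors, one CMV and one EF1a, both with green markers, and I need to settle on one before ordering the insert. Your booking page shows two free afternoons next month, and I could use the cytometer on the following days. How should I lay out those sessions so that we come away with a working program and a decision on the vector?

Use the first afternoon to choose a program with the control plasmid, and the second to compare vectors. I would favor EF1a if they tie, since it tends to hold expression better in primary cells.

Check both maps now. Even closely related GFPs can give different percentages, because dim cells disappear into autofluorescence. If the markers or their positions differ (say, one follows an IRES), clone the same reporter cassette into both before session two.

Thaw one vial about ten days ahead and expand it, keeping both sessions at passage 3 or 4 and below 80% confluence. Check your kit's layout against your yield. With three million cells, try P2 and P3 with six programs from the kit's grid, plus unpulsed controls. Use 100,000 to 200,000 cells and 0.4 µg pmaxGFP per 20 µL reaction. Pulse promptly, rest ten minutes, then add warm medium. Next day, measure GFP, viability and attached cell counts, since percentages hide losses.

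For session two, use your best two conditions with each vector at 0.4 and 0.8 µg (adjusted to equimolar if sizes differ), in duplicate, plus pulse-only and pmaxGFP controls. The bright pmaxGFP may outscore both even with equal delivery. Use endotoxin-free DNA in 2 µL or less. Split each reaction for flow at 24 and 72 hours, and check RNA yield from a spare well.

With reporters matched, choose on live, positive cells at 72 hours. Aim for at least 50% to skip sorting. If you fall well short, consider lentivirus. Include an empty vector control in the scleraxis experiment, because electroporating DNA itself alters transcription.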